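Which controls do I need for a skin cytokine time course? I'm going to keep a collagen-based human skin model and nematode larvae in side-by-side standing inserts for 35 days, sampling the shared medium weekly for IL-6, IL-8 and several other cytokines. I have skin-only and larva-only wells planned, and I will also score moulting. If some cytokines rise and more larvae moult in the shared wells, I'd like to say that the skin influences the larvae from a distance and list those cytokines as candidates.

Thirty-five days in one well is the detail that matters. Over weeks beside this type of skin model, larvae can end up encased in cells and matrix inside their own insert, while apparently unharmed. Your assay will still tell you what is in the medium. However, human cells could be sitting on the larvae, so "from a distance" doesn't follow, and neither planned control addresses that. Labs have had differing results, which is a reason to examine your own plates.

First, make the model with cells that carry a stable marker unique to them, such as a genetically encoded fluorescent protein. Next, set up larvae beside that model, plus larvae beside cell-free gel in separate wells. Give both the same feeding and sampling for all 35 days. Finally, image the larvae for the marker. If those beside skin carry marked cells, separation failed.

In that case, try housing fresh larvae separately, giving them filtered medium from the tissue, and scoring moulting again. Until you have verified separation, describe the cytokine and moulting changes as effects of co-culture in which contact has not been ruled out.

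Is this sure to work? You can rely on marked cells on the larvae as evidence of failed separation, and on cell-free medium to keep tissue cells away however they would otherwise travel. Both follow from the logic of the design. Reproducing the moulting effect by medium transfer is only worth a try, because the skin and larvae can no longer signal back and forth and short-lived factors may decay. A response would support a soluble effect, whereas no response would leave the question open.

Keep your cytokine panel, add the label and gel wells now, and let the day-35 images decide whether "from a distance" goes into the paper.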